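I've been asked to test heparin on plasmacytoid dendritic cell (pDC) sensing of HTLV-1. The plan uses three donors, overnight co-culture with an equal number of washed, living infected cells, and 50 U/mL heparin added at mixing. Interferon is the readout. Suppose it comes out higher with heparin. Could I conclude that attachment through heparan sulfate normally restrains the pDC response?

That argument assumes that adding a competitor means less attachment. But my particles are held in a mesh on a cell, and I'd be taking the competitor's action from situations where they float free.

A mesh can probably hide the sites that a competitor needs to cover. Meanwhile, a polymer with repeated sticky sites could hold the mesh against another cell. The treatment would then deliver more attachment under the label of less.

For me, the mesh is the viral biofilm, the polymer is heparin and the other cell is the pDC. I could end up inventing an inhibitory pathway to explain what is really better contact.

So I couldn't draw that conclusion. A rise is what I should predict, because heparin at this dose increases both conjugates and interferon with intact infected cells, with no detectable shift in transmission. Support for that is thin, and the bridge itself is unproven.

I'll add parallel low-adherence wells with fluorescent infected cells, harvest gently at 4–5 hours, fix, stain for CD123 and acquire about 8,000 events by imaging cytometry. I'll divide verified conjugates by the sum of conjugates and both kinds of single cell. I'll also test a soluble TLR7 agonist with and without heparin. More pairs and more interferon, with an unchanged agonist response, would support adhesion. Any statement about transmission will need a separate reporter T-cell assay.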